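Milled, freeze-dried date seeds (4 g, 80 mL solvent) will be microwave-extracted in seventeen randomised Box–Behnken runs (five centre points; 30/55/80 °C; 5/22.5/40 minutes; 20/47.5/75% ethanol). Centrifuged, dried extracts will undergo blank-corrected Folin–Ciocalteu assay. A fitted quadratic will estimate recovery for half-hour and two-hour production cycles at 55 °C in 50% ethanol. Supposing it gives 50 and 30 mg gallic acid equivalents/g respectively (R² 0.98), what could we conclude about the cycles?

A phenolic molecule in the milled seed is first wetted, then dissolves and diffuses into the warm ethanol. Accessible molecules leave within minutes, while larger tannins follow slowly, so recovery should approach a plateau. Once dissolved, the molecule may oxidise or bind back to the solids. The design follows this history for only 40 minutes, so nothing measured describes the further 80 minutes of a two-hour cycle.

A quadratic cannot represent a lasting plateau. Fitted to a rise that levels off, it bends downward and predicts losses even if every molecule survives. Two hours lies about 5.6 coded units from the centre, where the squared time term is 31 times its value at the design boundary. Slight curvature can therefore produce the entire predicted fall, and an R² of 0.98 describes only the fit to the tested runs.

Real degradation is possible, but it would have to remove a net 40% of the Folin response. That seems unlikely at a controlled 55 °C in 50% ethanol, particularly since many oxidation products still reduce the reagent. Centrifugation and drying expose molecules from both cycles to similar conditions and would not readily explain the gap.

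The half-hour estimate of about 50 mg/g is a reasonable interpolation at this scale. The 30 mg/g estimate is an unsupported extrapolation and does not show that the longer cycle recovers less. Recovery near the plateau is more likely, and comparing the cycles requires actual 30- and 120-minute extractions.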